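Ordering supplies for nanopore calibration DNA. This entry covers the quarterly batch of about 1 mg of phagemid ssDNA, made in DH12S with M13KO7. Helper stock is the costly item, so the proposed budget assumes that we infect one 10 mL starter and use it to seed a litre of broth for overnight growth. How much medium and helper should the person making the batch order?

1. Budget four 200 mL cultures, provisionally 300 µg each, infected at full volume near OD600 0.6. Infection at 0.05–0.1 yields several-fold less.
2. Allow 3 × 10¹¹ plaque-forming units per flask, about three per cell. Surplus helper buys no additional DNA.
3. Select and grow overnight undiluted. Expanding infected starters can abolish the yield, as would be expected if helper replicates too poorly to keep up with division.
4. Since laboratories report differing outcomes, first compare gel yields from 20 mL cultures infected thin, dense, and dense then diluted. Order for the best performer.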